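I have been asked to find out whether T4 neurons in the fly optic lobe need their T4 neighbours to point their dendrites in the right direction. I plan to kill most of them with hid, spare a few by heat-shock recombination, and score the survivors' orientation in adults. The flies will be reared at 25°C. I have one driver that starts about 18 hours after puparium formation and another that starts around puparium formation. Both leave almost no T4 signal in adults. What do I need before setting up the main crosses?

I need to know how much neighbouring material is present while the dendrites grow, from about 36 to 72 hours. Adult brains cannot tell me, because T4 signal lingers for days after hid comes on. With the later driver, I should expect about half to remain when growth ends. With the earlier one, I should expect about a quarter at 48 hours and a seventh at the end.

I will therefore start with a pilot.

1. I will coexpress membrane GFP with hid under each driver and prepare controls without hid.
2. I will image ablated and same-stage control brains across the growth period and in adults.
3. In a matched region and depth, I will divide mean GFP by mean neuropil counterstain. The ablated ratio divided by the control ratio gives the fraction remaining.
4. I will confirm apparent loss with a LexA-driven reporter, since the GFP misses cells the driver has not reached.
5. I will check neuropil layers and input targeting. I will also look for expression in T5, because killing T4 and T5 together disrupts the lobula plate.

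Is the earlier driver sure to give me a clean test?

No. It removes far more during growth, but it leaves some signal, and GFP intensity cannot tell me whether that is living dendrite or debris. The fractions are rough and rest on little data, so I need my own. It also yields fewer isolated survivors, which I will count in the pilot. The heat shock must come once T4 cells begin emerging and before the driver turns on.

I will use the earlier driver if it leaves the least material while preserving the tissue and enough survivors. Normal orientation will support independence from neighbours only for the period when they were largely gone. If much remains throughout, I will call the ablation partial and conclude nothing from normal orientation.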